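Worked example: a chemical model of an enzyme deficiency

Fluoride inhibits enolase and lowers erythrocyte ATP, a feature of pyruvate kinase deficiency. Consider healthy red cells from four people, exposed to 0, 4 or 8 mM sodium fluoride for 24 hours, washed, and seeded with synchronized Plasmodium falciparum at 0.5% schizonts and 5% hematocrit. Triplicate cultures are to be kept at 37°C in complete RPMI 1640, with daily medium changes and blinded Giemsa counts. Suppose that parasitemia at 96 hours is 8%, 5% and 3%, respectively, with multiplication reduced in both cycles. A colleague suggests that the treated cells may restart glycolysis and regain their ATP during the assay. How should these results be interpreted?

Fluoride pretreatment makes red cells poorer hosts in a dose-dependent way, and possible ATP recovery does not overturn that result. Parasitemia rose 16-fold, 10-fold and 6-fold, or roughly 4.0, 3.2 and 2.4-fold per cycle, leaving final values about 38% and 63% below control.

The colleague is right that enolase inhibition can reverse after washing. However, recovery would move the treated cultures toward the control, so it would make the effect look smaller and could not create it. Had the cells quickly become normal hosts again, multiplication would have returned to the control rate in the second cycle, which begins about two days after washing. It remained reduced. Persistence is also reasonable, because prolonged ATP depletion drains the adenine nucleotide pool, which mature red cells cannot make from scratch.

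The impairment therefore lasted long enough for this assay to detect it in both cycles. The results are consistent with the idea that compromised red cell glycolysis, as in pyruvate kinase deficiency, limits parasite multiplication.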